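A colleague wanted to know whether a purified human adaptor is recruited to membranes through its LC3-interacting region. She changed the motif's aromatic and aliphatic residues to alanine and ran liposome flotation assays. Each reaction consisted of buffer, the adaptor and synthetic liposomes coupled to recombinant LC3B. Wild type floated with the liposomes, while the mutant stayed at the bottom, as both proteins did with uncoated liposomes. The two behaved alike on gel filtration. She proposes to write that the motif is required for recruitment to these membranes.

The question in reviewing a double-alanine mutant is whether it could still be acting through an ATG8 protein that nobody tested. That can happen in human cells, where such a mutant may lose LC3B binding while other family members sustain its function. For a claim about cellular function, one would also build a short deletion spanning the core and its C-terminal flank and examine both constructs across the six paralogs.

Her reactions, however, were assembled from purified components, and LC3B was the only ATG8 in the tube. Any affinity the mutant retains for GABARAP or another relative cannot influence this flotation. She has measured the one interaction on which her claim rests, so an additional mutant and five more baits would not alter the interpretation.

The ordinary controls are also in place. Uncoated liposomes address direct lipid binding, and gel filtration argues against aggregation of the mutant. She should quantify the floated fraction across her replicates and report, as proposed, that the adaptor needs this motif for recruitment to LC3B-coated liposomes.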